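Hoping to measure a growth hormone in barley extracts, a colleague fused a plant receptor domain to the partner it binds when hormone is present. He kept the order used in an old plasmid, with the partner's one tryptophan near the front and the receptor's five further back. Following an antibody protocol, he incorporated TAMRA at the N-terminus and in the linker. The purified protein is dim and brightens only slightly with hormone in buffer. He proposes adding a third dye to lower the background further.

Readings like these arise because tryptophans quench a dye they touch, and ligand binding relieves part of that quenching. Dyes can also quench each other, and if they do so in both states, the protein stays dim. Extra quenching helps only when binding releases it, so a third dye could make matters worse. The most useful changes are to remove the linker dye and move the receptor to the front.

1. He should check which tryptophans are accessible, if a structure exists, and put the richer domain first. By count, that is the receptor.
2. He should place one amber codon in a short N-terminal tag, followed by about eight flexible residues, the receptor, about fifteen flexible residues and the partner. Purifying through a C-terminal tag removes truncated chains.
3. He should try ATTO520 first, comparing other dyes and both orders if resources allow.
4. He should measure fluorescence without hormone (F0) and at saturation (Fsat), alongside a solvent control. PBS with 0.05% Tween 20 and 1% BSA at 25 °C is a reasonable starting condition.
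5. He should read the same sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling on brightening, and (Fsat − F0)/(Fden − F0) gives the fraction released.
6. If the ceiling is near one, he should change the dye or its position. If it is high but little is released, he should work on release instead of adding quenchers.
7. He should titrate hormone and fit a four-parameter logistic curve to confirm saturable binding.

Even a good construct may brighten by only about half, and the ceiling should never be quoted as its expected response. These rules come from one other domain pair in buffer, and the mechanisms are inferred. He should compare the new construct with his original, then check it in extract spiked with known amounts of hormone.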